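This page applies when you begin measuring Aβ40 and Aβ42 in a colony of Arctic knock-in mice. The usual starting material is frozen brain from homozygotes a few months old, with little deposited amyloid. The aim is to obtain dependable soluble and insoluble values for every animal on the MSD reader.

An antibody can have a mutation in its epitope and still give the more sensitive assay, because background, accessibility and peptide forms all contribute. Arctic affects the 4G8 site, but that alone is no reason to default to 6E10.

1. Obtain both kits, or 4G8 if limited to one. It is the likelier to be sensitive enough here, although this advice has a single source and no supporting figures.
2. Spin a Tris-buffered saline homogenate at 100,000 g for an hour, then treat the pellet with 5 M guanidine for three hours. This separates soluble from insoluble Aβ.
3. Titrate the same pools on each kit, from neat soluble extract and 1:20 guanidine extract. This is the deciding test, since pure peptides cannot reproduce tissue.
4. Give standards equal guanidine, initially 250 mM, because it affects binding.
5. For each analyte, keep the kit that quantifies the most dilute pool and passes linearity and spike recovery, so that low animals remain measurable.
6. Include Aβ42/Aβ40 in reports, because shared under-reading cancels. Use sequence-matched calibrators across genotypes, whose peptides may bind differently.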